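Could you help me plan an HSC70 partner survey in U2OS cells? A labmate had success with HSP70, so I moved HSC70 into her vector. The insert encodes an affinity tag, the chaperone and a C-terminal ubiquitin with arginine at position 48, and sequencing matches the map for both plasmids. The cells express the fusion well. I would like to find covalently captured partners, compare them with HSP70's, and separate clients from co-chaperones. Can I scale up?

Yes, you can use these constructs. Borrowing a relative's vector is risky when it carries wild-type ubiquitin, which can wipe out HSC70's signal, probably through degradation driven by chains on lysine 48. Both of your plasmids have arginine there, so that route is closed and neither needs rebuilding.

1. Derive a ΔGG control from each plasmid by deleting ubiquitin's final two glycines. Make a matching ubiquitin-only construct as well.
2. Blot for the tag. Continue when the active fusions show a ladder of conjugates and the ΔGG versions do not.
3. Grow about twelve active and twelve ΔGG samples per bait. Purify them under denaturing conditions to strip away noncovalent passengers. Resist cutting the sample number, since the list can shrink severalfold.
4. After mass spectrometry, normalize each sample to its recovered bait. Fill missing values from the lowest 5% of intensities.
5. For each protein, divide the active mean by the ΔGG mean. Shuffle the sample labels 1,000 times to obtain a p-value, and hold the false discovery rate at 5%.
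6. Discard proteins that ubiquitin alone captures. Look for HOP, HIP and HSP90 as evidence that the experiment worked.
7. Repeat independently and give priority to recurring hits. Half or more of a list may fail to appear every time, so a single absence does not establish a preference for either chaperone.
8. Run the substrate-binding mutant HSC70 V438F in the same backbone with its own control. Partners that drop out are likely clients, whereas the major co-chaperones should stay.

Counts depend on cell state and replication, so judge your U2OS data by known partners and reproducibility. Proximity biotinylation can provide independent support for the candidates you care about most.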